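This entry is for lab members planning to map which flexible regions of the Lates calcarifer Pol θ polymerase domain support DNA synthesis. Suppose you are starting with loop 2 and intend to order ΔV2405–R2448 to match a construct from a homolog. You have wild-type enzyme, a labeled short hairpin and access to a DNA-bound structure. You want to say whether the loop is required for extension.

1. Map both endpoints onto the DNA-bound structure before ordering. For targets without a structure, look for conserved edge residues in an alignment. This deletion includes R2448 at the primer-contacting hinge, so testing it alone would confuse loss of a contact with loss of the loop.

2. Order two companions. ΔP2402–P2441 removes the interior while sparing the hinge, and ΔV2405–M2447 restores only the arginine. These two extra purifications are what make the experiment interpretable. A binding assay is no substitute, because the impaired enzyme can bind normally. Another substrate does not separate the two losses either.

3. Titrate all three beside wild type. Use 0.5–500 nM enzyme, 1 μM hairpin with a poly-dT template, 100 μM dATP and 5 mM MgCl2 for 5 minutes at 37°C. Stop the reactions and compare products on a denaturing gel. A range of concentrations keeps substrate exhaustion from hiding differences, though this endpoint assay could still miss modest changes in rate or processivity.

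4. Compare the add-back with the original deletion first, since they differ by one residue. The original is severely impaired, whereas both companions have roughly wild-type activity.

5. Confirm the side chain's importance with R2448A in the intact loop, which avoids shortening the protein. This substitution substantially lowers synthesis, as does the other hinge mutation, K2395A. The arginine may position the primer, but hinge strain is also possible, so leave the mechanism open.

6. Judge each loop separately. In loop 1, an interior deletion and internal point mutations both lower activity. For a new loop, partial rescue may mean that boundary and body both contribute. If rescue fails, check folding and try a smaller interior deletion. Credit the body when hinge-sparing deletions and internal substitutions both impair folded protein.

7. Limit the claim to short-hairpin extension, since bypass and end joining need their own tests. If your add-back restores activity, assign the loop 2 defect to R2448.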